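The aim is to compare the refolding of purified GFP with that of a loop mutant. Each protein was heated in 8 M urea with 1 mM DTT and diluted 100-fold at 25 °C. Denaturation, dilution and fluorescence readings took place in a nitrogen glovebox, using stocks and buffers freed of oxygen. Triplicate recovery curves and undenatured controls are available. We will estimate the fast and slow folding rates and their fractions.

In aerated buffer, part of a GFP recovery curve can come from immature protein that refolds and then completes its chromophore, even without prior reduction. That phase typically accounts for 10–20% of recovery at about 0.02 min⁻¹, and it is excluded from the folding fractions when it matches the variant's dithionite reoxidation rate. Completing the chromophore requires oxygen, however, and these samples had none. The returning fluorescence therefore comes from chromophores that were already mature, and the ordinary folding analysis applies without a dithionite comparison.

We will correct each curve for bleaching against its undenatured control and fit F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)]. The fractions will be A1/(A1 + A2) and A2/(A1 + A2), with the phases given their conventional assignment to molecules with correct and incorrect proline isomers. Replicates will be fitted separately, and differences between the proteins will be reported with confidence intervals. We will inspect the residuals as usual, considering trapped intermediates or aggregation if there is a systematic misfit.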